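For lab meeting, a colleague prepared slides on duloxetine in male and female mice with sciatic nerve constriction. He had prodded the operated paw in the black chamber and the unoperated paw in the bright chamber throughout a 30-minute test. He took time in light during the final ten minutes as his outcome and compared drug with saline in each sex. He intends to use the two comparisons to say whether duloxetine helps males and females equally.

Separating the sexes is sensible, but the slides never establish that saline mice of either sex learned anything. Late-session time, like total time, blends avoidance with initial preference. Females can end up close to males without having moved toward the light at all, and an absent drug effect would then be mistaken for a sex difference in pharmacology.

He should plot all six five-minute bins for every mouse and score the closing percentage minus the opening one. The first slide should show saline animals by sex, with mean scores, confidence intervals and counts of mice that increased. A working assay shows an overall dark preference that weakens with time.

If females lack that pattern, their data stay in the talk, marked inconclusive and left unpooled. This failure has little published support so far, which makes his own controls the deciding evidence. For any sex showing the pattern, he should give the duloxetine-saline difference in scores with its interval. Crossings will help flag sedation, and withdrawal thresholds may show relief even where avoidance never developed.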